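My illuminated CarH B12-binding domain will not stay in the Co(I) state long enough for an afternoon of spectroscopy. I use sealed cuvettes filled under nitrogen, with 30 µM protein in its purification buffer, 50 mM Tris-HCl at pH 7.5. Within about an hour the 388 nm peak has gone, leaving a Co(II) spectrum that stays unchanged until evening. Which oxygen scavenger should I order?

The usual response is to remove more oxygen, but that overlooks the buffer. Even anaerobically, CarH-bound Co(I) decays faster in Tris than in phosphate. Your persistent Co(II) also argues against a substantial leak, which would give Co(III), although trace oxygen remains possible. Move the protein into degassed 50 mM sodium phosphate with 100 mM NaCl at pH 7.5. Exchange it thoroughly, because tenfold dilution leaves 5 mM Tris. Then follow 388 nm beside a Tris sample matched for pH, ionic strength, temperature, degassing and illumination, since the gain must be measured.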